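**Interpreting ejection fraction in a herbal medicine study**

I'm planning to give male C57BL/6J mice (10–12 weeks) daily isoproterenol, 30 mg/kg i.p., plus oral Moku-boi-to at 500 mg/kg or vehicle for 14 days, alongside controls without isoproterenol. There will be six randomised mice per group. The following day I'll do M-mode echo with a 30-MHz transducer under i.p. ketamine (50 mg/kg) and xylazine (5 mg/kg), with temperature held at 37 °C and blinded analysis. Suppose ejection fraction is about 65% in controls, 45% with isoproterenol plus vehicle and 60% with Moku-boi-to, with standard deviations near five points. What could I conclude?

The obvious reading is that isoproterenol impairs systolic function and Moku-boi-to prevents about three quarters of the fall. With six mice per group, the 15-point benefit has a 95% confidence interval of roughly 9 to 21 points.

Ketamine–xylazine slows and depresses the heart, so unequal anaesthetic depth could shift ejection fraction. To produce this result, however, the isoproterenol–vehicle mice would have to be consistently and substantially more depressed than both other groups. All receive the same modest dose by weight at the same temperature, and a control value of 65% suggests little depression of ejection fraction under this regimen. Random differences in depth are already included in your five-point standard deviations. The heart rates on your M-mode traces can be reported alongside.

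The straightforward reading holds. You could conclude that Moku-boi-to, given alongside isoproterenol for 14 days, substantially preserves left ventricular ejection fraction in these male mice.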